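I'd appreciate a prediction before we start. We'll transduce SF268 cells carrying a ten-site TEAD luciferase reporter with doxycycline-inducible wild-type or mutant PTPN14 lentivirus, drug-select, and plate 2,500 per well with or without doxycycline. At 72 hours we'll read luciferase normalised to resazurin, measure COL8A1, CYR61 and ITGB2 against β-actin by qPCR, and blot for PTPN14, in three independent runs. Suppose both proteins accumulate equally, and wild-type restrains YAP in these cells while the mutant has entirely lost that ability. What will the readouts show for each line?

Wild-type PTPN14 restrains YAP, reducing the coactivator available to TEAD at both the reporter and endogenous targets. Seventy-two hours allows ample time for induction and for existing luciferase and transcripts to turn over.

One concern is that overexpression itself, or doxycycline, could depress these readouts. To mimic the wild-type effect, that burden would have to be substantial and selective for TEAD outputs over resazurin and β-actin. This is unlikely for a single induced protein at ordinary doxycycline doses. Moreover, the equally abundant mutant experiences the same treatment, so any general suppression would appear in that line too and could not explain a difference between them.

Restraining YAP could also slow growth, lowering raw luminescence through cell number. Resazurin normalisation largely removes that contribution. Metabolic changes could distort the correction modestly, but qPCR against β-actin provides a separate measure that does not depend on dye reduction.

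With doxycycline, the wild-type line should therefore show clearly lower normalised luciferase and lower COL8A1, CYR61 and ITGB2 mRNA than its uninduced control. The decreases will probably be partial and differ among genes, and their exact size cannot be derived from the information given. The mutant line should stay near its uninduced values for the reporter and all three transcripts. The blot should show similarly strong PTPN14 induction in both lines, supporting the reading that the mutant fails through loss of function despite normal accumulation.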